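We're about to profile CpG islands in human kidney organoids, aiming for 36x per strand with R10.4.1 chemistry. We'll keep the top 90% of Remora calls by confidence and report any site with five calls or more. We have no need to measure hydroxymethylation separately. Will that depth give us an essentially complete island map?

Count the sites your filter removes in the first sample before calling the map complete. Low-confidence calls concentrate in islands, pushing sites under five calls even at your depth, and mean coverage hides this.

Fix the cutoff genome-wide. Then, for islands and each other context, tally sites with at least five calls before filtering and fewer after, listing those already short separately. If few island sites drop out, continue and report it. If many do, spend the extra computing on Rockfish, which keeps every call, since you needn't separate 5mC from 5hmC.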